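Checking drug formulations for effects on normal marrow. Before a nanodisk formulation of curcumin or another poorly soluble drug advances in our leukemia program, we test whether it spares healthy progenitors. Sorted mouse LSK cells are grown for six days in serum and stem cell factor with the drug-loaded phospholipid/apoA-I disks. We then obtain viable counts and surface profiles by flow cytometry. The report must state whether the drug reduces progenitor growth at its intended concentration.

1. Run drug-loaded disks, drug-free disks and buffer on every plate. This is the essential step. Disks alone can increase total cells and absolute LSK numbers, so a formulation that matches buffer may contain an inhibitory drug whose effect is masked by its carrier.
2. Give both disk arms the same lipids, lipid dose, apoA-I dose and feeding schedule. Base the match on the whole preparation, because some particles in a loaded batch may hold no drug. Equalize leftover detergent or solvent, which can also affect growth.
3. Titrate drug-free disks for the entire six days. The evidence for stimulation is slim and the mechanism is unknown. Repeat this check after switching to serum-free medium, richer cytokines or human cells, where the direction may differ.
4. Record the viable total, then multiply it by the fraction of viable cells in the LSK gate. Enter both numbers in the report, because percentages can remain stable through large gains or losses.
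5. For each number, calculate drug-free disks ÷ buffer to describe the carrier, and loaded disks ÷ drug-free disks to describe the drug. A second ratio reliably below one indicates inhibition even when the loaded wells equal buffer. Pair comparisons within independent experiments to allow for differences between sorts.
6. Do not blame a loss on cholesterol removal without consulting the drug-free wells. HDL is known to suppress progenitors chiefly in mutant or fat-fed mice and under LDL stimulation, which says little about disks alone on normal cells.
7. Judge the carrier by counts. It can expand cultures while β-catenin stays at baseline, so a quiet signaling assay does not establish that it is inactive.
8. If measuring drug uptake, include an early sample and report signal per cell in each gate, since divisions dilute label and shift the population.
9. Limit conclusions to cultured LSK cells, because showing preserved stem cell function requires transplantation.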